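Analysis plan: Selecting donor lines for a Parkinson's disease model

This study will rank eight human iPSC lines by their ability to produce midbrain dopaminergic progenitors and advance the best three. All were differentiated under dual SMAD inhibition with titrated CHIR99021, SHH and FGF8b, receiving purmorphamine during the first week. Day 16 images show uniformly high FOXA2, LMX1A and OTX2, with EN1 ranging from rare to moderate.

The obvious first step is to rank the existing counts. However, low EN1 may reflect early purmorphamine withdrawal, which widespread FOXA2, LMX1A and OTX2 would conceal. Because evidence for extension is limited, each line will undergo at least three differentiations comparing one week of 2 µM purmorphamine with exposure on days 1 to 16. Everything else, including harvest day, will match. We will rank lines by EN1/LMX1A double-positive cells among all nuclei under their consistently better schedule, requiring preserved FOXA2, OTX2 co-expression and low GBX2 and KROX20.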